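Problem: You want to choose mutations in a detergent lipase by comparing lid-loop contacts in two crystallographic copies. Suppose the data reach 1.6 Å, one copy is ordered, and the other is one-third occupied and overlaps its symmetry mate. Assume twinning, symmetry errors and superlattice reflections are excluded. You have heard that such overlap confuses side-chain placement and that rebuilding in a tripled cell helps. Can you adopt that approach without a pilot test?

Answer: Yes. With this occupancy, this resolution and an ordered copy, it is the default.

Cause: The measured cell superimposes two faint images of the partial molecule, so a misplaced lid side chain could suggest a false contact. In a tripled cell the alternatives occupy different sites, and REFMAC5 separates their densities by calculating the missing reflections from your model.

Remedy: One route is to triple an axis that avoids clashes, say c, and reindex as (h, k, 3l). Use three translated ordered chains and one partial chain, all at occupancy 1. Flag all reflections for free R, measured or otherwise, retaining the old assignments. Rebuild, regenerate the copies and refine with noncrystallographic symmetry restraints.

Precautions: The map can be far easier to work with, but it holds no additional measurements. Scrutinize lid rotamers and geometry, and assign difference peaks by chemistry, because they retain the original periodicity.

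Action: Collapse the model, reset the partial chain and its solvent to 0.33, and refine against the original data. Check R-free, and base mutations only on contacts supported in that cell.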